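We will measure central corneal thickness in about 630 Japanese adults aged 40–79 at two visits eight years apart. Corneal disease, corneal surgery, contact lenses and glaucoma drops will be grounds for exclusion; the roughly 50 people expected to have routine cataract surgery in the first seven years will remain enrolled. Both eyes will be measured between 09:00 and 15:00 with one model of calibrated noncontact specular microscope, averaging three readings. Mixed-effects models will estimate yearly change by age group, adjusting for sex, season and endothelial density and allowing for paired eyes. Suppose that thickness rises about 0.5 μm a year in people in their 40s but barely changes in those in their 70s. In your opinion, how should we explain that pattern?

The obvious reading is that the central cornea thickens slightly in middle age, by about 4 μm over eight years, and that this change levels off in later life. Because each person is compared with their own baseline, fixed differences in thickness between generations cannot produce the pattern.

The feature that might undo this is the retention of people who have cataract surgery, since they will be concentrated in the older groups. Surgery causes corneal swelling and some endothelial cell loss. However, the swelling usually resolves within weeks to a few months, and every operation will precede the final visit by at least a year. Any residual swelling would also make older corneas thicker, which is opposite to the observed pattern. Even if a quarter of the oldest group had surgery, their corneas would need to thin permanently by roughly 16 μm to cancel a 4 μm group gain. Routine surgery does not do that, so keeping these participants is reasonable.

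The change is small for any one eye, but averaged readings from hundreds of people can resolve it, and the age-by-time interaction is the appropriate test. Changes in stromal collagen or hydration are possible mechanisms, although thickness alone cannot distinguish them.

With that interaction supported, the straightforward explanation holds: corneal thickness changes in an age-dependent way in this population, with slight thickening in the 40s that has largely stopped by the 70s.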